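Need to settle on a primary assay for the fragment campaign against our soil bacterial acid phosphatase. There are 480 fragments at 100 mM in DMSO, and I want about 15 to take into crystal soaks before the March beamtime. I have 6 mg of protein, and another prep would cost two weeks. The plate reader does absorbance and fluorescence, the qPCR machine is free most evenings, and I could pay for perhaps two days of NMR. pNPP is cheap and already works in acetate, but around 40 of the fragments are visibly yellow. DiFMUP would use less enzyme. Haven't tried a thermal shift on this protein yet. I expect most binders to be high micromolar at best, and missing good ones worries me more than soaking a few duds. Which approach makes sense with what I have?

I'd use DiFMUP, read kinetically. It fluoresces well at acidic pH and should use well under a milligram of protein, leaving most for crystals.

- Keep your acetate buffer, add 0.01% Triton X-100, measure Km, and work at just below it so that weak competitors show.
- Run the library in Tris at pH 8 too, with its own Km and controls, and more enzyme if needed. With some bacterial acid phosphatases, inhibition can be hidden at the acidic optimum, though yours may not behave this way. If your soaking pH is already fixed, screening there is enough.
- Screen in duplicate at 1 mM (1% DMSO) in black plates, reading at about 360/450 nm for 15 minutes. Include DMSO and vanadate controls, and aim for Z′ above 0.5 on a pilot plate.
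- Take anything beyond three standard deviations of the controls at either pH, often 15 to 20% inhibition. A competitive fragment with a 1 mM Ki gives only about 33% at Km.
- Check hits against the product, DiFMU, because yellow fragments can dim fluorescence and slopes won't correct that.
- Run dose responses on the best 40 or so at the pH where they inhibit, confirm with pNPP, and choose 15 favouring solubility and variety.

If DiFMUP misbehaves, pNPP with individual compound blanks is a sound primary. Try thermal shift one evening as supporting evidence, but don't reject fragments on it, since weak binders often give no shift. Spend the NMR on STD or WaterLOGSY of ambiguous hits, or on cocktails if hits are scarce or you want binders outside the active site.

Test your crystals' DMSO tolerance now, and avoid phosphate or high sulfate in soaks, as both can occupy the site.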